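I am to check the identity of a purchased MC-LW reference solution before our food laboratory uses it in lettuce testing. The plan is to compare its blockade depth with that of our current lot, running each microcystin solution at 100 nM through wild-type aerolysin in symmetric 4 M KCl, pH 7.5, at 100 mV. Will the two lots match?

A hasty comparison could reject a good lot on the strength of depths averaged over two different levels. MC-LW gives two-level blockades, which often fail to clear, even at 50 nM, and this plan doubles that. Dilution restores usable events.

At 100 mV I would also face long, sparse events and be tempted to add more. Moving to 160 mV is the working answer to that. I will run both lots there at no more than 25 nM, read the raw traces first, and dilute further if I see steps before comparing depths.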